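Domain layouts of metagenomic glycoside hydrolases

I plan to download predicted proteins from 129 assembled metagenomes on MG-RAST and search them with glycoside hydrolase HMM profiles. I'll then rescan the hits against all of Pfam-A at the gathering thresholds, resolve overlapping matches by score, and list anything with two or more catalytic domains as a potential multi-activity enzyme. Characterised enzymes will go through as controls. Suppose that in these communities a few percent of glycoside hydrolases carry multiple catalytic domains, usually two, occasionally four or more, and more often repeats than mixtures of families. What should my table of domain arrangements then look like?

Let's follow a two-domain gene from the community into our table. It first has to survive sequencing and assembly. At roughly a kilobase per catalytic domain, we need two or three kilobases of intact sequence, and four domains need around five. Short contigs or collapsed repeats can leave us with an apparent single-domain protein, and a frameshift can split the prediction. This could appreciably lower our percentage, especially for long repeats. To erase the class, though, nearly all the assemblies would have to be too fragmented to span two domains, which is unlikely across 129 datasets.

Could assembly or gene prediction instead create long proteins? A false fusion must join coding regions into one apparent reading frame, bypassing the intervening stop. That happens occasionally, but it would have to affect around one hydrolase in a hundred to rival the real signal. We should check read support for an exceptional giant, but fusions are unlikely to explain the overall pattern.

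Next, the protein reaches the profiles. Divergent domains may miss the threshold, while one domain can yield two partial hits, or separate N-terminal and C-terminal Pfam matches, as in GH3. Resolving overlaps won't merge those, so we count complete catalytic units and treat accessory domains separately. Our characterised enzymes should expose any such counting error.

We should therefore get a table dominated by proteins with one catalytic domain, with or without binding modules. Multi-domain proteins should form a small minority, up to a few percent and probably somewhat below the true frequency. Most will have two domains, fewer will have three, and a handful will have four or more. Same-family arrangements such as GH5–GH5 should outnumber mixtures such as GH5–GH10. These remain candidates for multiple activities, since repeated domains may perform the same reaction.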